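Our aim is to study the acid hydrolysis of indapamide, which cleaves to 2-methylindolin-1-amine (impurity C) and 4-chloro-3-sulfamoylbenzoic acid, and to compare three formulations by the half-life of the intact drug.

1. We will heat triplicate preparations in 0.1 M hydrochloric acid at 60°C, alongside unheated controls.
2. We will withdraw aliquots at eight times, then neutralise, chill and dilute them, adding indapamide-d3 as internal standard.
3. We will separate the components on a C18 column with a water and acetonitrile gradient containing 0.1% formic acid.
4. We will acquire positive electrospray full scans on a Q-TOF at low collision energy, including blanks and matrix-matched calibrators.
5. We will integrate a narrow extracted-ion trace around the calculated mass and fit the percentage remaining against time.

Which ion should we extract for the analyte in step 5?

Indapamide is C16H16ClN3O3S, which puts the protonated molecule at m/z 366.0674 and its d3 counterpart at 369.0862. Before accepting those, I need to consider whether the drug will reach the detector in that form.

A positive electrospray emitter is also an anode, and indapamide contains an indoline that can lose two hydrogens to become an aromatic indole. I therefore see a risk that some signal will appear at 364.0517, entirely outside a narrow window around 366. The same oxidation can happen in solution, giving impurity B, but that compound should have its own retention time, whereas an ion made in the source will coincide with the parent peak. Only the latter represents drug that survived the incubation.

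Neutralising the acid also makes salt. If the base is sodium hydroxide, I would expect some sodium adduct at 388.0493, although dilution and the C18 separation should remove most of the salt from the drug's path. The nearly coeluting standard should undergo similar adduct formation and oxidation, so the ratio ought to compensate for moderate losses. Matrix-matched calibrators cover differences between the formulations.

The fragment at 132.081 might be strong, but impurity C can give the same ion by losing ammonia. It is less specific, and at low collision energy I see no need for it.

The internal standard has a complication of its own. Unlabelled drug containing chlorine-37 and one carbon-13 falls near 369.068, only about 0.018 below the d3 ion, at roughly six percent of the main peak. If the instrument merges them, the standard will look larger at early times and flatten the decay.

I would extract [M+H]+ at m/z 366.0674, within about 10 ppm at the parent's retention time, and divide by the area at 369.0862. I am sure of the masses and fairly confident of the choice, but cannot predict how oxidising this source will be. Before the time course, I would inspect fresh calibrator spectra to confirm that coeluting 364.052 is not taking a large or concentration-dependent share of the signal. I would also inject the top calibrator without internal standard to confirm that the d3 window stays clear.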